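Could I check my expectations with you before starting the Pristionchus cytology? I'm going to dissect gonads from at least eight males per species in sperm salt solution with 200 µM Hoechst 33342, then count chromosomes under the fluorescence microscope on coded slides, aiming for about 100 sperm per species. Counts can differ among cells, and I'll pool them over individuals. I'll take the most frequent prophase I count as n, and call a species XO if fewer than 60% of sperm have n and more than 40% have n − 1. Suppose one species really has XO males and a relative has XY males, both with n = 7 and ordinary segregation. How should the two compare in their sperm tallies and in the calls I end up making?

On ordinary segregation, XO males should give about 50 sperm with seven chromosomes and 50 with six. XY males should give nearly all sevens, since every sperm gets an X or a Y. Both show seven bodies in prophase I, with the XO count including the unpaired X.

Could noise drag the XO sixes down to your 40% cutoff? With 100 sperm, the standard deviation is about five percentage points, so sampling alone would cause a miss roughly 3% of the time. The likeliest counting error is merging two overlapping chromosomes, which turns some sixes into fives but about as many sevens into sixes. The six class therefore stays near 50%, while the sevens fall further below 60%. Scoring would have to be very poor to change that much, and the XY species would need over 40% of its sperm undercounted to be miscalled.

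The straightforward expectation holds. You should very likely call the first species XO, with a roughly even split, and its relative not XO, with seven predominating.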